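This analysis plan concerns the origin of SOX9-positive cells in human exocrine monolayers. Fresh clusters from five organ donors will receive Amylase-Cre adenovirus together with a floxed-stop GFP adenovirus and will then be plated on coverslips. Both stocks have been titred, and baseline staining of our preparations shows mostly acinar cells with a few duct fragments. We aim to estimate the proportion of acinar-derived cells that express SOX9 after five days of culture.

The estimate depends on labelling cells before they lose acinar identity. Conventional exposure at 37°C lets the Amylase promoter fade during delivery, leaving many transduced cells without enough Cre. We will therefore transduce overnight at 4°C, which preserves differentiation while permitting adenoviral transduction. A few cold hours are not a reliable substitute.

Clusters will be washed twice in PBS on isolation day and suspended in chilled, serum-free Advanced RPMI with antibiotics. Each stock will be added at a volume of 100 × cell number ÷ infectious titre. After the cold night, clusters will be washed, plated with 5% fetal bovine serum and kept at 37°C, with medium changes on alternate days.

On warm day five, we will calculate each donor's SOX9-positive share of GFP-positive cells. Roughly three cells in ten should carry the label at best, so unlabelled cells cannot be assumed ductal in origin. Controls will comprise reporter alone, constitutive GFP and early amylase staining. Because supporting evidence is limited, each donor will also provide a warm overnight comparison.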